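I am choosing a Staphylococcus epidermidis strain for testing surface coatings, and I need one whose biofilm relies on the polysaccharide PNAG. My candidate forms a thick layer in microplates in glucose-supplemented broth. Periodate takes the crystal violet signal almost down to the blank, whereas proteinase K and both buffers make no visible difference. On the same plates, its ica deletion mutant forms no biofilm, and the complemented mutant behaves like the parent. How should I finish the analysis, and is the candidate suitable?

Most people would compare the two treatments and call this biofilm PNAG-dependent, and here that is right.

The comparison causes trouble when a biofilm survives periodate. PNAG can remain structurally necessary in such a film, even if protease removes it and a periodate control works, because oxidation probably leaves the chains unbroken. That calls for dispersin B, which cleaves PNAG and can expose joint dependence on sugar and protein. Resistance appears in some labs and not in others, so try both reagents together if a later strain withstands periodate.

Your biofilm came off, so there is no negative result to misread. Periodate can attack other material too, but your deletion and complementation independently tie this biofilm to PNAG.

Finish with the data you have. Blank-correct the absorbances, pair each treatment with its buffer, and compute removal as 100 × (1 − treated/control). Show the variation among independent cultures, and present the mutants alongside. You can then adopt the candidate as PNAG-dependent, keeping the broth the same because matrix composition shifts with growth conditions.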